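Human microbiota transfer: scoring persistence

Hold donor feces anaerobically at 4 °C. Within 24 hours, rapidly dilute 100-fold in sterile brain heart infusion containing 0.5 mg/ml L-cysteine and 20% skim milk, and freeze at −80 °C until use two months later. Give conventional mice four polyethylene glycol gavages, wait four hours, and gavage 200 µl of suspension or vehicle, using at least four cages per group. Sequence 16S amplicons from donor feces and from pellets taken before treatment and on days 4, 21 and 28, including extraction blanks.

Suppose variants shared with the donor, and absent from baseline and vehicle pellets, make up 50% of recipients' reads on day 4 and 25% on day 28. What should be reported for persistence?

I first wonder whether the broth and milk could distort the inoculum. That would take appreciable growth or selective death. Cold anaerobic holding and prompt freezing leave little chance for growth, while cysteine and milk protect the cells. Some sensitive taxa may be lost, but that would limit which organisms transfer, and could not create donor variants in mice four weeks later.

Could I be counting DNA that is merely passing through? Mouse gut transit takes hours, so a single diluted dose should contribute little by day 4 and cannot supply a quarter of the reads on day 28. Rare mouse residents rebounding after polyethylene glycol also seem an unlikely explanation, because they would have to match donor sequences and stay undetected in both baseline and vehicle pellets.

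I would report that donor-derived variants persisted through day 28, falling from 50% of reads on day 4 to 25%, consistent with partial engraftment. I would show the day 21 values and cage-level trajectories to indicate whether the decline was levelling off. These percentages describe relative abundance in recipients, so the fraction of the donor's variants retained would be a separate figure.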